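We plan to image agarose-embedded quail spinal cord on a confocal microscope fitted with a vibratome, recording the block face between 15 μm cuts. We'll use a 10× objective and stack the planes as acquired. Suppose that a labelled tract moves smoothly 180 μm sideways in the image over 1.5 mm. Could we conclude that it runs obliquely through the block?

That inference assumes that your coordinates stay put through a hundred repeated operations. Tiny displacements sharing a direction add up to a perfectly smooth trend.

In serial two-photon tomography, well-matched neighbouring planes can conceal a few hundred microns of total drift, chiefly on one axis, probably from the blade's push. For your confocal this is only a suspicion, but 1.8 μm per cut would give a vertical tract your entire 7° slope.

So the shift alone wouldn't establish obliquity. Surround the cord with fluorescent agarose beads about 90 μm wide, a few hundred per plane, and check that your confocal sees them. A sphere's slices are concentric, so displacement of their centres reveals displacement of the planes. Match beads across sections, solve for all plane offsets simultaneously, and subtract them. Report only the slope that remains beyond the uncertainty of that correction.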